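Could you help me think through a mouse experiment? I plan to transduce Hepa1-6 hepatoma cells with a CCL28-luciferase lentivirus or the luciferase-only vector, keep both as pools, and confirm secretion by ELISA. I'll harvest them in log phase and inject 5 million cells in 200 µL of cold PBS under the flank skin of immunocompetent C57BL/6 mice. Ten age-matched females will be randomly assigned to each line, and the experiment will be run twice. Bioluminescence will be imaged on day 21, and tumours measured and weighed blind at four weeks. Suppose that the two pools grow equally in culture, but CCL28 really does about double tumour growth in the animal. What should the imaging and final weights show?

Hepa1-6 is fairly immunogenic in C57BL/6 mice, and luciferase adds a foreign antigen, so some animals will restrain their tumours better than others. Could that variation masquerade as a CCL28 effect? The stronger responders would have to fall mostly in the control group. Both pools carry luciferase, the mice are inbred and matched, and allocation is random, so this variation should widen the scatter without favouring either line.

For a rough sense of scale, if tumour weights vary by about 50% within a group, ten mice per arm puts a doubling about three standard errors from no effect. Across both runs, it is more than four. A chance imbalance of that size, recurring in the same direction, is very unlikely.

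You should see higher average bioluminescence in the CCL28 group on day 21, approaching twofold if the pools emit similar light per cell, and tumours roughly twice as heavy at four weeks. Individual values will overlap, and imaging will be noisier than weighing. With equal growth in culture, that result supports CCL28 promoting tumour growth in vivo.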